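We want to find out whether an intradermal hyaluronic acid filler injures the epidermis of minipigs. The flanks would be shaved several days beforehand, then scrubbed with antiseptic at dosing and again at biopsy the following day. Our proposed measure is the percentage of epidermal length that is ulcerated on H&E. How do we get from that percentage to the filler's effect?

Start from everything that a section has undergone: hair removal, scrubbing, injection and exposure to filler. In healthy horses, shaving and scrubbing suffice to cause microscopic ulcers, which are present even days after the shave. Whether minipigs respond likewise is unsettled, so begin by measuring that contribution.

Let T be the ulcerated percentage at a filler site, and S the percentage at an identically prepared saline site on the same pig's other flank. T alone includes any handling damage. Since the sites differ only in what was injected, D = T − S is the relevant contrast, and the filler is implicated only if D is convincingly positive across animals.

However, epidermis that is already missing cannot be lost again. When saline sites are ulcerated, a D near zero therefore does not demonstrate safety.

You consequently need a preparation that leaves controls intact. On your intended timetable, biopsy uninjected skin from two or three pigs, comparing no preparation, shaving alone, clipping with scrubbing, and shaving with scrubbing. Read the slides blind, and choose an aseptic routine that preserves the epidermis before dosing.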